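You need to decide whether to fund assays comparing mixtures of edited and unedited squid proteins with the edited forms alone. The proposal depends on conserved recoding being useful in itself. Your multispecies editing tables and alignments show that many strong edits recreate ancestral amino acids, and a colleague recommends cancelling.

Hold the decision, because adaptation also predicts that pattern. Using all sites, infer ancestral editing without the lineage under test. Calculate NA as strong synonymous sites times the weak recoding-to-synonymous ratio (strong exceeds 10%; weak is under 5%). The remaining strong recoding sites are NG. Valueless editing predicts at least NA × RN + NG × RS replacements, using background nonsynonymous (RN) and synonymous (RS) A-to-G rates. A significant deficit supports the premise but cannot select proteins. Findings differ between labs, so vary species and ancestral editing criteria separately before spending.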